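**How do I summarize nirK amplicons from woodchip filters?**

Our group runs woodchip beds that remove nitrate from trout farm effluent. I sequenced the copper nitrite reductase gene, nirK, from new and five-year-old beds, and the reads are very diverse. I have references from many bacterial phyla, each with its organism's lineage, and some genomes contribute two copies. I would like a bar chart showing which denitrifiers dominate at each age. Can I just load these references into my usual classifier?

I would relabel them first. Horizontal transfer and duplication have left similar nirK genes in unrelated bacteria and dissimilar ones in close relatives. With ordinary lineages, the classifier's votes can fragment until much of your chart reads "unclassified Bacteria".

Make a protein tree and assign the references to published clades, or name well-supported clades yourself if none fit. Treat two copies from one genome separately, and leave shaky placements unassigned. Include environmental sequences that land within clades, using placeholders for unknown ranks.

Next, add the clade throughout each lineage: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. A sequence can now earn a clade name even if its host remains uncertain.

Build OTUs with OptiClust at 97%, since greedy clustering of diverse genes can lump variants and hide differences between beds. Classify the representatives, trying a bootstrap cutoff of 50 first, and label your bars by clade and deepest supported taxon.

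The gain for nirK is uncertain, so run the same references with and without prefixes to see it for yourself. Set your final cutoff from the errors on references withheld from training.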